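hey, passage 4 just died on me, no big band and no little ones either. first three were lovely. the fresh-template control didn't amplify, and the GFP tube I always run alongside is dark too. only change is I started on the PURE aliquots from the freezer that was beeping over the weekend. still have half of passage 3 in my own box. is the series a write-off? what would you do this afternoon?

No, the series is almost certainly fine, and you can restart from your half of passage 3. The PURE very likely warmed up over the weekend. GFP needs no replication, so a dark tube alongside a failed fresh-template control points to dead expression mix. Parasite takeover would usually give small bands and leave both controls working.

This afternoon, I'd do the following.

1. Leave passage 3 frozen until you have working mix. If your box was in a different freezer there's little to worry about, and DNA usually survives a thaw anyway.
2. Find PURE that was never in the beeping freezer, even if that means borrowing a few reactions.
3. Set up 5 to 10 µl GFP reactions with the suspect and good PURE, using the same template, plus a no-DNA blank. At 37 °C you should see a difference in one to two hours.
4. If the good mix glows, rerun passage 4 with your usual input and both controls. Split the remaining passage 3 into small aliquots while it's thawed, and keep at least one in reserve. If you have very little, wait for the fresh-template control to amplify first.

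If both mixes are dark, suspect something shared, such as RNase in the water or a bad additive, and repeat with fresh stocks and another GFP prep. Check the incubator and reader settings too. If both glow, the failure was probably one bad aliquot or a setup slip, but confirm replication with fresh template before trusting that batch, since GFP is the easier test.

If there's no good PURE in the building, order some today and pause, because the frozen DNA will keep. Mark the suspect aliquots, warn whoever shares them, and check whether your dNTPs or energy mix were in there too.

Record the failed attempt as a reagent failure and note any lot change. Keep the dead tube as well, since it may still hold recoverable passage 3 DNA.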